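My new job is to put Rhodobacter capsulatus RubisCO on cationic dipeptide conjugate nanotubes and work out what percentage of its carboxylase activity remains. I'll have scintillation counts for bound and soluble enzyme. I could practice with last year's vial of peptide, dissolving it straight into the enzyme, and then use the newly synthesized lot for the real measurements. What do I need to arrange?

That practice run could mislead me. Old powder can already contain nanotubes and typically does better in co-assembly. Fresh, unassembled material is what inhibits bacterial RubisCO with some of these conjugates, while the isolated tubes do little apparent harm. I might get a respectable rehearsal and then lose much of my activity with the new lot.

So I need tubes before any enzyme goes in. I'll make 10–20 mM peptide in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0, sonicate it for 15 seconds, and give it 64–72 hours on the bench.

Could I add enzyme right then? Anything still dissolved would still be there. I suspect free monomer, though I can't exclude residual trifluoroacetic acid. Pelleting and changing the buffer covers both, so I need an hour at 418,000 g and 4 °C.

Afterward I'll load 0.5 mg/mL RubisCO onto about 0.8 mg/mL tubes for 16–20 hours at 4 °C, repellet, and resuspend, expecting half to four-fifths of soluble activity. I'll start Friday and book the ultracentrifuge for Monday and Tuesday.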